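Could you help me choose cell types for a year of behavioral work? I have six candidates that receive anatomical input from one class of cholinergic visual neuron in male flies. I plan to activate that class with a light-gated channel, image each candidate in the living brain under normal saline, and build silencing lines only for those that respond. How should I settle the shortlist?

Most people would turn up the light and then drop whatever stays quiet. Yet inhibition keeps male aDNs from showing their LC10a input despite effective stimulation, and it may conceal some of your candidates too. Give each quiet one 15 minutes in 150-300 µM picrotoxin and 50 µM CGP54626. Keep the drugs on while you stimulate and image its dendrites at the contact. Exclude spontaneous activity by demanding light-locked responses that vehicle controls and drugged, retinal-free flies lack. Shortlist the cells that pass alongside your saline responders, and leave the remainder unresolved.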